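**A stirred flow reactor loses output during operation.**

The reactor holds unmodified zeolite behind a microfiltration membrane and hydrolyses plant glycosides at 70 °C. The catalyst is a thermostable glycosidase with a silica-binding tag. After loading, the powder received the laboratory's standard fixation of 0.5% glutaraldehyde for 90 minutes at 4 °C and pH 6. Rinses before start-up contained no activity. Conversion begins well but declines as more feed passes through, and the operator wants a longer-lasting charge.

Prepare the next charge with 10% glutaraldehyde, and test retention with an eluent before filling the reactor. The tag binds reversibly, and the mineral offers no amines for covalent attachment. Only a network of linked proteins stays permanently, and a short, cold exposure to 0.5% can leave around half the enzyme able to escape.

1. Load about 20 µg of enzyme per 5 mg of zeolite, and rinse with 50 mM phosphate, pH 6. Reserve some as an uncrosslinked control.
2. For every 5 mg, add 40 µL of 25% glutaraldehyde and 60 µL of buffer in a fume hood. For other stocks, multiply final volume by target concentration and divide by stock concentration.
3. Rotate at 4 °C for 1.5 hours, then wash three times with 500 µL of buffer per 5 mg.
4. Give samples of the new charge and the control three five-minute rounds in 1 M betaine, pH 6, at room temperature. The control should release its enzyme. Buffer rinses cannot replace this test, because the tag alone survives them.
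5. Assay the starting material, eluates and solids. Active eluates mean that more crosslinking is needed. A shortfall in total recovered activity points instead to inactivation or hindered diffusion.
6. Follow conversion through repeated hot runs with the real feed. Include uncrosslinked material, which may perform better early on.

Expect clumps tens of micrometres across. They are easier to retain but may limit substrate access.

Support for this dose comes from only a few thermostable glycosidases, and it is not an established optimum. Its advantage over weaker treatments during prolonged operation needs checking in your reactor. If enzyme is plentiful, try 0.5% through 10% and adopt the lowest dose that prevents elution while preserving activity. Titrate again for fragile enzymes, aminated carriers, or longer, warmer or more alkaline fixation.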